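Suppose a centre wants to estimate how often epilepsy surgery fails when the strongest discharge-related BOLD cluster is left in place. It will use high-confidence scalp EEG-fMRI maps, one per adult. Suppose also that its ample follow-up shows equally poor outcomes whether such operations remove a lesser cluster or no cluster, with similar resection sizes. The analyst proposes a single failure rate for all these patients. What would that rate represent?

A map can contain several clusters, so a resection can spare the strongest in two ways. Let a maps have nothing resected, with failure probability p, and let b have a weaker cluster resected, with failure probability q. The expected number of failures is ap + bq, so the combined rate is

r = (ap + bq)/(a + b).

Subtracting this from p gives

p − r = b(p − q)/(a + b).

Combining therefore misleads only when p and q differ. That happens in intracranial EEG-fMRI, where removing a weaker cluster often goes with a good outcome, making q smaller and diluting the warning.

Since the relationship varies among laboratories, each must check it against local follow-up. Here the recordings are from the scalp, and that follow-up already gives p = q. Assuming that the patients analysed resemble those followed, r = p for any mixture of a and b, and nothing is hidden.

Pool the two groups as proposed. Count Engel III–IV outcomes after more than a year, divide by a + b, and report that single rate.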